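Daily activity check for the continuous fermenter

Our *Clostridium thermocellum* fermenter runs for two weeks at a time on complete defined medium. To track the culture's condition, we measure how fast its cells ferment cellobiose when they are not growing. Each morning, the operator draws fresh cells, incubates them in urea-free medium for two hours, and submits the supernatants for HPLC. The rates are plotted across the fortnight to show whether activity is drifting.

Nitrogen-free medium becomes a problem when the same cells stay in it for about a day or more, because fermentation then stalls. Such incubations call for sulfur limitation with urea present. Here each sample spends only two hours without nitrogen, so use the ordinary procedure.

1. Wash the cells anaerobically, to remove residual nitrogen and products without exposing them to oxygen.
2. Resuspend them in warm urea-free medium with 5 g/L cellobiose. Keep the normal cysteine, which maintains reducing conditions.
3. Include a vial without sugar, because stored glycogen can also yield products.
4. Read OD600 and take samples every 30 minutes, to confirm that density stays level while fermentation proceeds.
5. Measure cellobiose, glucose, ethanol, acetate and lactate. Subtract half the moles of glucose released from the moles of cellobiose consumed, since that glucose was never fermented.
6. Divide the result per liter by biomass concentration and elapsed time. Use the same interval and temperature every day, so that the rates are comparable.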